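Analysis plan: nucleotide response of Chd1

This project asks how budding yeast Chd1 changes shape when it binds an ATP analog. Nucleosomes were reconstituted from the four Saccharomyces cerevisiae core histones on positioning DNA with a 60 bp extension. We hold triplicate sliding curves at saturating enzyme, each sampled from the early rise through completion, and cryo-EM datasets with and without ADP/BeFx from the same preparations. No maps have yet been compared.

The existing samples will be analyzed as collected. Rebuilding a substrate is warranted when its histones diverge from those the remodeler naturally meets, because that can slow sliding and keep an activated conformation out of view. Our Chd1 and all four histones come from budding yeast, so this concern does not apply.

Each sliding curve will be described by y = p + (y0 − p)exp(−kt), in which the remodeled fraction climbs from y0 to p with rate constant k. We will give the mean and spread of k across replicates.

Particles from the two imaging conditions will be merged for classification, with their source labels preserved. For every class, we will count the contribution from each condition and assess bound nucleotide, closure of the ATPase lobes, unwrapped DNA and accessory domain density. An otherwise well-resolved class will not be rejected merely because one domain is faint.

Differences will be reported as responses to the analog on this DNA construct. If the maps agree, we will report that no change is detectable at the resolution achieved.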